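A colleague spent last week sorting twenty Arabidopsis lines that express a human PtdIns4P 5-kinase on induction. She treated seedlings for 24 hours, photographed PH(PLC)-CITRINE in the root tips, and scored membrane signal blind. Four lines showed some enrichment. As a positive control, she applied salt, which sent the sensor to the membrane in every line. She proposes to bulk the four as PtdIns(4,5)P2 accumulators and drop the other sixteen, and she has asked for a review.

A root can contain a great deal of extra PtdIns(4,5)P2 while its PH(PLC) sensor remains in the cytosol. The sixteen rejected lines may therefore include the strongest accumulators. The salt control does not exclude this, because responding to salt does not show that the sensor detects the kinase's product. Native proteins may occupy that lipid, or it may turn over too quickly, but the explanation is unsettled.

I recommend reopening the selection as follows.

1. Take all twenty lines and the parent forward, regardless of image score. Give each an induced and a mock group, with three or more replicates of three seedlings, about six days old.
2. Supply 10 µCi of ³²P-orthophosphate per sample for about 20 hours. Separate the extracted lipids on thin-layer plates and quantify them by phosphorimaging. A collaborating isotope lab or phosphoinositide mass spectrometry would also serve.
3. Record PtdInsP2 and PtdInsP as shares of all labeled phospholipid. Work out induced divided by mock for both shares and for the PtdInsP2/PtdInsP ratio.
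4. Accept a line when PtdInsP2 and the ratio consistently increase more than in the parent, and its mock values resemble the parent's. A doubling is a sensible provisional threshold, but it has not been validated and should reflect replicate variation.
5. Vary inducer dose and duration in the accepted lines, checking that product climbs as substrate declines. Use the shortest sufficient treatment, since roots can develop defects within 12 hours.

For visual support, she can introduce the PtdIns4P sensor PH(FAPP1) in a second color and look for a reduced membrane/cytosol ratio after induction. That indicates substrate consumption without measuring the product.

Her report should note that standard plates do not separate isomers and that whole seedlings dilute local changes. Any later phenotype could also reflect the loss of PtdInsP.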